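A builder of bacterial sensors would naturally assume that more activator protein gives a better switch. Yet abundant BjaR activator turns on its reporter without inducer, and also lowers the induced output, possibly by diverting resources. Very weak translation widens the response, although more inducer is then needed.

Similarly, some fluorescent reporters are meant to be destroyed unless a partner RNA protects them. In transfected human cells, even a moderate promoter can make them glow without that RNA, probably because synthesis outruns disposal. A weaker promoter restores the dark control.

In both, making too much of one part spoils the "off" state.

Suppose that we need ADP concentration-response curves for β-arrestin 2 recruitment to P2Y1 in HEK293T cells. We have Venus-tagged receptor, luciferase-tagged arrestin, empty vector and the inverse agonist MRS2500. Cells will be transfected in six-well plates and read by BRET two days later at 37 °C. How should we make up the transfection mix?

The mix sets the abundance of a component with some activity of its own. Multiply such a component enough, and its unprompted activity can use up the range of the readout.

P2Y1 corresponds to the activator or the reporter protein, ADP to the inducer or RNA, and basal BRET to the leak. Here the leak comes from spontaneously active receptors binding arrestin. With the customary receptor excess, ADP can look entirely ineffective, so choose the dose by titration.

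1. Fix arrestin plasmid at 100 ng per well, provided that luminescence is reliable.
2. Screen 1, 3, 10, 30, 100, 300 and 1,000 ng of receptor plasmid, balancing with empty vector.
3. Read each after 15 minutes with vehicle, 10 µM ADP or 10 µM MRS2500.
4. Reject doses with a high baseline, little rise with ADP and a clear fall with MRS2500.
5. Run the curves at the dose giving the largest reproducible rise, expected toward the low end.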